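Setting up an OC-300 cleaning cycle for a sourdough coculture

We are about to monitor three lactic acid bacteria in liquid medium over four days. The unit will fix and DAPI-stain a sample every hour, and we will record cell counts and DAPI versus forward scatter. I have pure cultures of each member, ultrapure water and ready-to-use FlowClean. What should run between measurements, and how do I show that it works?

Wash with 1% FlowClean, then rinse twice with ultrapure water. The dilution matters most. At 10% or full strength, the cleaner can distort fingerprints in ways that resemble community change, probably because residual protease and detergent reach the next incubation. Full strength also offers little advantage over water in removing cells.

1. Combine 5 mL FlowClean and 495 mL ultrapure water.
2. After every measurement, send it through all ports, chambers and tubing that contact sample, including the syringe and cytometer connection.
3. Follow with two ultrapure water rinses along the same route.
4. Start the system early, since counts can take three to four hours to settle. Track stability with a pre-fixed reference, because live cells drift in buffer. Prolonged stirring can still break up fixed clumps, increasing counts and reducing forward scatter.
5. For each species separately, alternate culture at working density with ultrapure water for about ten pairs, taking both through the entire staining program.
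6. Calculate carryover (%) = 100 × cell concentration in the blank / cell concentration in the sample before it. Plan on about 1–4%, depending on species. This wash will not realistically achieve 0.1%.
7. Compare the DAPI versus forward-scatter patterns with those obtained by manual preparation and with water as the only wash. A wash can give low carryover while still harming cells.
8. Settle on the weakest solution that gives close to the lowest carryover and leaves patterns within replicate variation.

During the run, treat any population at just a few percent of its concentration in the previous sample as possible carryover.

The checks matter because evidence is confined to one setup and a few species, with distortion established for only one Gram-positive organism. Whether weaker solutions or extra rinses do better is unknown. Revalidate if you change cleaner or stain, or move to sticky samples, and continue the cytometer's normal maintenance cleaning.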